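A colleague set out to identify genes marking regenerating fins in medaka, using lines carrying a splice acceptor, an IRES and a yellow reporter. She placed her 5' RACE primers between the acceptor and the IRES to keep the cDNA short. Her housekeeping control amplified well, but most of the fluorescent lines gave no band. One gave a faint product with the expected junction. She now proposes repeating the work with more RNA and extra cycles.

The primers should move before anything is repeated. They detect only transcripts that retain the start of the cassette. If splicing favors a cryptic acceptor just ahead of the reporter, that region and the IRES disappear, although the fins can still fluoresce. Extra cycles cannot restore a missing binding site. Nor does the faint product validate the design, since these primers would pick out the intended isoform even if it were rare.

She should reverse transcribe from 200–300 bases into the reporter's coding sequence, then nest antisense primers at 120–180 and 50–100, choosing sites absent from any other fluorescent marker. Every product deserves sequencing, especially those too small to contain the IRES. Reading backward from the reporter to the first non-cassette sequence will reveal the junction and the host portion to map.

A credible assignment needs a preceding AG in the cassette, a host splice donor, and flanking PCR showing a correctly oriented insertion downstream. Blank lanes alone do not prove cryptic splicing in these fish. The new junction sequences will test that explanation.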